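Withdrawing a drug from certain engineered malaria parasites removes most of a transport protein, yet barely changes transport. The control kept on the drug is already impaired, possibly because expression is incompletely restored. It takes the unmodified parent to reveal this.

A related error arises when proteins left on RNA by splicing are captured with antibodies. Messages that never had introns seem to define background, but they too are weakly bound, so enrichment is underestimated. Both references contain some of the effect being sought.

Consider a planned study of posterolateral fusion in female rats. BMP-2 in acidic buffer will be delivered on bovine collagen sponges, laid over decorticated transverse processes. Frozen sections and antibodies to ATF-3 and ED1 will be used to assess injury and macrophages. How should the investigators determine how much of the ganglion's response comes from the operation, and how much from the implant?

The customary control would omit only BMP-2, leaving a material that the body must clear. Like the engineered parasite or the weakly bound RNA, such a reference can conceal part of the response. Treating it as surgery alone would exaggerate the operation's role at the implant's expense.

A buffer-soaked sponge can recruit macrophages even to ganglia and nerves that it probably does not touch. ATF-3 cannot apportion them, because it can rise equally after surgery alone, when macrophages are fewer. The investigators therefore need three identically exposed groups: no implant, sponge with buffer, and sponge with BMP-2. They should assess ATF-3 at day 1, and count ED1-positive cells per area in ganglion and nerve at day 7. Each group is compared with the preceding one, and the first with naive tissue.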